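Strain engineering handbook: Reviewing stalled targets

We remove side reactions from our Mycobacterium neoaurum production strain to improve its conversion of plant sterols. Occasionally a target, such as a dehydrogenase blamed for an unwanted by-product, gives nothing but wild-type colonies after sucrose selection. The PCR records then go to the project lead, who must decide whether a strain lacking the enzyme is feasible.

Most people would add a copy at attB, obtain the deletion, and drop the target as essential. That can discard a healthy mutant that merely fares badly during allelic exchange. Continue with the deleted strain.

1. Introduce an empty attB vector with another marker, to displace the remaining copy. Run an equal amount carrying the gene to check that displacement works.
2. Select only the new marker, so the old vector can leave.
3. Verify marker and gene loss, since vectors can coexist.
4. Compare verified yields. Similar numbers give you your knockout, while success with only the control supports essentiality on that medium.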